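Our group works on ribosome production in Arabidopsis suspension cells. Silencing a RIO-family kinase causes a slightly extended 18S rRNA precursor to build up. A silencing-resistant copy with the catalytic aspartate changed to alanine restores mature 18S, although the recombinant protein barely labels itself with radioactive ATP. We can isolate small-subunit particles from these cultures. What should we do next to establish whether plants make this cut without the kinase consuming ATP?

Your priority is to learn whether the variant can split ATP once. Weak self-labelling does not exclude that, and once per subunit could explain your rescue. The human kinase-dead RIOK1 mutant appears to sit on matured subunits holding ADP and a phospho-aspartate. That is an inference from cryo-EM density, so your protein needs its own test.

Begin by reviewing what your labelling assay could see. Acyl phosphates are labile and easily lost during gel handling. Adding an ordinary ATPase assay would leave the gap open, because it misses products that never leave the enzyme.

Next, prepare uncut particles. Those recovered through the variant may already be mature. Depleting RPS26 enriches uncleaved particles in human cells, so try the plant counterpart and confirm the stall. Test adding the protein back, as ATP alone may give only partial cleavage.

Set up six reactions, giving wild type and variant each buffer, 1 mM ATP or 1 mM AMP-PNP for one hour. If the RNAs run too close together, cut near their ends with a DNA oligonucleotide and RNase H, then use a denaturing gel. Calculate mature/(mature + precursor) and compare each value with its buffer control.

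Let the non-hydrolysable AMP-PNP guide your answer. Stimulation suggests that occupying the site is enough. A lack of stimulation could mean either that hydrolysis matters or that the analogue fits badly.

Then give particle-bound variant alpha-labelled ATP under single-turnover conditions. Denature everything before separating the nucleotides, so that trapped ADP is counted, and subtract a kinase-free control. With a good map, you could instead model ATP against ADP plus a phosphorylated residue.

Finally, measure the kinase remaining on particles relative to a core ribosomal protein. Excess variant on mature subunits suggests that it cannot leave.

Your present data support only the narrower statement that maturation appears not to need repeated turnover.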